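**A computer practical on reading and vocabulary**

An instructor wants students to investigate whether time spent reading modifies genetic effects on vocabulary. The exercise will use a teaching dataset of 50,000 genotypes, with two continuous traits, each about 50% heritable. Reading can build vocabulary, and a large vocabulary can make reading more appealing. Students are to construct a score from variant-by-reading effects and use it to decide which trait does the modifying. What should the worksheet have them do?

The worksheet should have students multiply the interaction score by reading's additive polygenic score. Reading time itself is the tempting multiplier, but if vocabulary V modifies a genetic value g for reading R, then R contains g×V. The interaction score tracks g, making the product partly g²×V, which predicts vocabulary spuriously.

Students first use 80% of the sample to scan V for variant-by-R effects and R for additive effects. In the remainder, they compute vocabulary's additive and interaction scores and reading's additive score, then fit:

V ~ S_add + R + S_int + S_int×S_R + covariates

They repeat the scans and fit with roles reversed, halving the significance threshold.

They also simulate matching traits with no interaction and with each one-way interaction, set to a tenth of the variance, and try both products both ways. The measured product will regularly detect the wrong direction, whereas the score product will do so about one time in twenty.

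With real traits, a silent direction may just reflect low power. Award full marks only when a proposed direction comes with simulated error rates and power for both tests.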